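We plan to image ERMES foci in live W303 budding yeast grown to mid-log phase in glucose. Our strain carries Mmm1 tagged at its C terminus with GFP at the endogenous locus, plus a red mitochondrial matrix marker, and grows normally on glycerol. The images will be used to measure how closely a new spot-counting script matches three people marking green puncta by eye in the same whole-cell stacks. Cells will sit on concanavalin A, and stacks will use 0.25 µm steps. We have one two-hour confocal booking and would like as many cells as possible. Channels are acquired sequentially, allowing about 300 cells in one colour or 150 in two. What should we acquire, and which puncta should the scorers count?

The quantity being measured is agreement between a script and three people looking at the same stacks, so what matters is whether anything between the tagged protein and the final count makes that comparison unfair.

Mmm1-GFP is inserted into the ER membrane and gathers with its partners at mitochondrial contacts. Protein that failed to assemble would mostly spread through the ER, and cleaved GFP would give diffuse cytosolic or vacuolar signal. Endogenous expression and normal growth on glycerol suggest a functional fusion, so I expect a few distinct foci per cell, even with the smaller mitochondrial network in glucose.

An occasional green spot might lie away from mitochondria. The red channel would reveal that, and it would matter if the aim were to count true contact sites. Here, though, the script and the scorers both see that spot and should both mark it. Showing people the mitochondria could even create disagreement, because they might reject spots using information the script does not use.

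During imaging, a focus could move, fade or be recorded in several planes. Concanavalin A holds the cells still, and a single stack per field should keep bleaching modest. At 0.25 µm spacing, each focus should span neighbouring slices, so few will be missed, although a scorer could count one twice. Dim or closely paired foci present the same difficulty to everyone and belong in the test.

Finally, the marks become numbers. Equal totals could hide one missed spot and one false detection, so positions need to be kept. Halving the sample to obtain red images would do nothing for this and would leave fewer difficult examples.

I would acquire green only, as whole-cell stacks of about 300 cells, and have the scorers count every distinguishable green punctum, wherever it lies in the cell. Each punctum should be marked once, at its brightest plane, and the scorers should be blind to each other and to the script. I am confident that this is the best use of the booking.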